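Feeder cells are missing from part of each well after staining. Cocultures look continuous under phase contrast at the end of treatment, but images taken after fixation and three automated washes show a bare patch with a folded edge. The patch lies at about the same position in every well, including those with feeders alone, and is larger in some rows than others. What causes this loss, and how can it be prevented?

The plate washer is almost certainly peeling the feeder layer. A repeated position points to a dispense jet or aspiration pin, and the folded edge shows that an intact sheet lifted. The row differences suggest that manifold channels differ in flow or height.

To confirm, image a spare feeder plate after fixation and after each wash. If the hole is there before washing, the fixative addition or preceding aspiration is responsible. Load a second plate rotated 180 degrees, and washer damage should appear on the opposite side of the wells.

Use the slowest dispense that flows cleanly, aimed at the wall. Slow the aspiration, raise the pins about 1 mm, and turn off bottom washing and crosswise aspiration. Leave roughly 15 to 20 µL in 384-well plates or 50 µL in 96-well plates. Clean the pins and check that the manifold is level, since a partly blocked pin can squirt sideways.

Fix by adding an equal volume of 8% formaldehyde directly to the medium for 15 to 20 minutes, so unfixed cells are never drained. If peeling persists, coat with collagen I or fibronectin and seed slightly fewer feeders, or switch to gentle hand washes or a no-wash stain.

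For existing images, exclude the same region from every well, including the fold. Treat counts cautiously, because loosely attached cells may have washed off elsewhere too.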